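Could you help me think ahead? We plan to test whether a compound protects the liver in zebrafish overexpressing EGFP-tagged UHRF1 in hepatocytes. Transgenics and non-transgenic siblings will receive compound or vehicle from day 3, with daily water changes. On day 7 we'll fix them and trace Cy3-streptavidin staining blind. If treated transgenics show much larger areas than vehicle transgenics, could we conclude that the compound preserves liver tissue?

Your measure of how much tissue exists relies on something that the tissue must maintain. Disturbed cells often stop making or holding such substances, and then drop out of a measurement while still physically present. Blood analysers meet this with neutrophils, which release an identifying enzyme during isolation, stain weakly, and get counted as another cell type.

For streptavidin, the identifying substance is endogenous biotin. UHRF1-overexpressing livers stain on day 5 but lose that staining by day 7, probably as hepatocyte functions fail. They remain visible by EGFP, and siblings keep staining. Your vehicle transgenics would therefore look far too small, and a compound that merely preserved staining would seem to have saved tissue. Blinding cannot separate these possibilities.

So that result alone wouldn't support your conclusion. Compare treated and vehicle transgenics by EGFP, skipping peroxide bleaching and using anti-GFP if fluorescence doesn't survive processing. To bring siblings into the comparison, first fix some transgenics on day 5 and trace each left lobe independently in both channels. If the areas agree closely, measure transgenics by EGFP and siblings by streptavidin. Check a few older livers anatomically, and report any rescue of staining separately from rescue of size.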